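Identity markers often have more owners than their first users knew about. Jun-D, a protein taken to indicate nuclei, also resides in the mitochondria of some human cells. Pure mitochondria can thus seem contaminated, and further cleaning wastes them without removing the signal.

F4/80, taken to indicate macrophages, also marks dendritic cells in the brown fat of cold-exposed mice. These probably account for much of the apparent macrophage proliferation. In each case the signal is real, and only another identifier reveals its source.

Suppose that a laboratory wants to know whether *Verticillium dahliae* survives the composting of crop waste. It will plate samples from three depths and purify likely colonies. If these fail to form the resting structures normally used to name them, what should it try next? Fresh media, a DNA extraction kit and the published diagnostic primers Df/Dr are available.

Switching to the primers would leave one marker to judge a very varied community. Compost fungi sharing the band would be miscounted as those dendritic cells are, and effective composting might seem to fail. Whether this compost holds such fungi is an open question.

They certainly exist. The lookalike *Gibellulopsis nigrescens* can give Df/Dr's 490 bp band, as can *V. isaacii* and some *V. longisporum*, for reasons not established. Regard a positive as provisional. Sequence each pure culture's ITS region with the universal primers ITS1/ITS4, and require it to cluster with *V. dahliae* among authenticated references from both genera. Then rule out *V. longisporum* by A1f/A1r PCR, including a positive control.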